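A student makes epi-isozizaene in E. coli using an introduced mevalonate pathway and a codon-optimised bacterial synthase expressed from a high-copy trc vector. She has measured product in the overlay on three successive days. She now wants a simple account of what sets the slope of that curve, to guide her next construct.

Every product molecule measured has passed through the synthase. Near saturation with farnesyl diphosphate, the slope is therefore approximately kcat times active enzyme concentration. Extra precursor adds little and inhibits mevalonate kinase, whereas extra enzyme raises the ceiling. Since even high-copy trc can leave that ceiling low, she should express the synthase from T7 in a DE3 host and keep upstream expression moderate. Titre may roughly triple, though some enzymes barely respond. Few have been examined, so she should check against trc with the same host and pathway plasmid.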